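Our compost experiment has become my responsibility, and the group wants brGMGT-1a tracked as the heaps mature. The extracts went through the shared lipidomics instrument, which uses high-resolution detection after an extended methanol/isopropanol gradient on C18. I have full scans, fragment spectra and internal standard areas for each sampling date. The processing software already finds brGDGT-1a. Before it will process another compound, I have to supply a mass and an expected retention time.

Above all, I must tie the search to brGDGT-1a and cover the minute that follows its apex. I'll enter 1019.994, allow 3 ppm, and tell the software to keep multiple hits, because I anticipate one maximum near +0.4 minutes and another near +0.7. Picking only the tallest could discard part of the signal.

It would have been easy to subtract a few minutes, as I would for an isoprenoid with a bridge. The branched compound apparently doesn't follow that pattern, and the software would simply report nothing or integrate the wrong feature.

These settings are provisional, as I know of no validation for compost. I'll browse outside the window and borrow a characterised extract to establish the delay on this gradient. I also need to read the spectra for all hits. Easy loss of an intact alkyl chain would point to brGDGT-1b, whose formula is identical.

Once both peaks pass, I'll total their adduct areas and scale by the standard. I can then compare dates, although true ratios between lipids would need response factors.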